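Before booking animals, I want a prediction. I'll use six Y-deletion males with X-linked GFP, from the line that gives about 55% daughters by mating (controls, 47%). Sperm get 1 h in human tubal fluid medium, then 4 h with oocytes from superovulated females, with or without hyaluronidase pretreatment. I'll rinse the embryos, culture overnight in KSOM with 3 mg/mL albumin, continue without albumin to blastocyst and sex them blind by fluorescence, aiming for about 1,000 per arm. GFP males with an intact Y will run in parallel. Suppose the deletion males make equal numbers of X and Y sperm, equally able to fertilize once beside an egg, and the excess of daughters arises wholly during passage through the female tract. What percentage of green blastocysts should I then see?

The father's GFP-bearing X goes only to daughters, so green means female. IVF bypasses the tract, and equal numbers of equally capable X and Y sperm should give equal numbers of female and male zygotes, whether or not hyaluronidase has removed the cumulus.

Could culture favour one sex enough to disturb that? To turn 50% into 55% female, males would have to reach blastocyst about 18% less often than females. Sex differences in early mouse development are generally small and mostly concern pace, so a loss that large is implausible in KSOM, even without albumin. Embryos from the intact-Y males also share the medium, so a general culture effect would not create a difference between the lines.

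With 1,000 embryos, the binomial standard error is about 1.6 percentage points, and individual arms should usually land between 47% and 53%. The excess of daughters should disappear, and I expect about 50% green blastocysts from the deletion males, both with and without hyaluronidase.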